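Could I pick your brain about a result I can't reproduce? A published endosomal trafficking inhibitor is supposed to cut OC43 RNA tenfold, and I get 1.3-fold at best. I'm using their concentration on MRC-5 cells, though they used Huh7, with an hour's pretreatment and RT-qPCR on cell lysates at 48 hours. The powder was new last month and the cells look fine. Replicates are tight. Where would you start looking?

I would start with the cell line. Coronaviruses can enter through endosomes or at the cell surface, depending on the host proteases and virus stock, and cells also differ in their sensitivity to trafficking inhibitors. Run Huh7 and MRC-5 side by side with the same virus, using threefold dilutions up to about ten times the published concentration, plus a viability readout. Include 50 nM bafilomycin as a control for endosomal dependence.

Next comes timing. By 48 hours, the untreated infection may have plateaued and let treated wells catch up. Match their MOI and temperature, sample at 16, 24 and 48 hours, and keep the drug present throughout. Wash off the inoculum and take a two-hour baseline so you know how much RNA is new. Check whether they measured supernatant, too, because lysates can miss a release defect.

If the compound works only in Huh7, the effect depends on cell type. Comparing E-64d with camostat, each at 10 to 25 µM, will help show whether entry route explains it. If it works only at early harvests, use those. If bafilomycin works but your compound fails in both lines, check for precipitation, confirm the salt form in your calculation, and test a known cellular effect of the drug, since new powder can still be wrong. After that, ask the authors for some of their compound and virus.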